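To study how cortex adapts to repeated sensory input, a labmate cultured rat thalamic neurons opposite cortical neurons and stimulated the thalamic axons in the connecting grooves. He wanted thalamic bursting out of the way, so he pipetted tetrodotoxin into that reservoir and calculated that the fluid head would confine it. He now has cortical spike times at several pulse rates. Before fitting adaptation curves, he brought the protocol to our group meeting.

We recommended recording again with a different silencer. Flow calculations can fail in grooves crowded with axons, and tetrodotoxin reaching those axons could abolish most responses, invalidating his curves. Blocking glutamate receptors avoids that risk because spikes still propagate. He should apply CPP and CNQX, each at 50 µM, to the thalamic side, maintain 2 mm more fluid height over the cortex, and resume after 20 minutes. Since this extrapolates from hippocampal cultures, he should first confirm against a drug-free recording that thalamic responses cease and cortical responses hold.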